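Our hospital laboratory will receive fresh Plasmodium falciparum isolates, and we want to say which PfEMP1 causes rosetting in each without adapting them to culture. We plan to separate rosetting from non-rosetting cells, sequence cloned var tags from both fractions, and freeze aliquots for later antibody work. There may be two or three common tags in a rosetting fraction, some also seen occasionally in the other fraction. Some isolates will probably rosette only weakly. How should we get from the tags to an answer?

Plan to test the function of every abundant, enriched variant. It is tempting to choose the tag confined to the rosetting fraction and confirm it by staining. Yet such a variant can stain on nearly all mature infected cells while rosetting depends on another that is also weakly transcribed in non-rosetting parasites. This is known from one culture-adapted line. Whether it happens in fresh isolates isn't established, so check function in yours.

1. Compare the two profiles and keep every common tag enriched in the rosetting fraction. A small clone set cannot distinguish absent from rare. Don't filter by head structure, because some rosetting variants lack the classical types.

2. Make each candidate's NTS-DBLα, the usual erythrocyte-binding region, and raise IgG against it. Stain live infected cells from both fractions. If two antibodies each stain most cells, repeat with antibodies to the adjacent CIDR domains. The same pattern makes cross-reactivity less likely, though it doesn't show which variant binds.

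3. Incubate each NTS-DBLα with uninfected erythrocytes at 100 µg/ml for one hour on ice. Detect with domain-specific IgG and measure by flow cytometry, including known binding and non-binding domains.

4. Where there are enough rosettes to score, compare the antibodies side by side at 0.1–100 µg/ml for one hour at 37°C, with irrelevant and non-immune IgG. Blocking antibodies abolish rosettes at 10–100 µg/ml. Don't reject a candidate on this test alone, since antibodies to a true binding domain fail to block in at least one case.

For isolates that rosette too weakly to test, or where no antibody blocks, erythrocyte binding is your main evidence. If just one enriched tag dominates, confirm that variant's function. Otherwise test them all, keep any that bind, and set aside one that fails both assays when a rival passes. Report the adhesin isolate by isolate, most firmly where binding and disruption agree.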